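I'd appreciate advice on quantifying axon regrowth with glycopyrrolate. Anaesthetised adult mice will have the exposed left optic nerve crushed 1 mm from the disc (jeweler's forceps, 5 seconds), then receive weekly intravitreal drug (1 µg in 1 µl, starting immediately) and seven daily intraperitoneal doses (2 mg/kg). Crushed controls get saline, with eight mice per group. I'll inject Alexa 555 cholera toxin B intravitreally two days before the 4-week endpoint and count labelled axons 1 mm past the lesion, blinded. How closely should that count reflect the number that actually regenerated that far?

Your most plausible source of overcounting is axons that survive the crush. A mouse optic nerve holds roughly 50,000, so sparing just 0.1% would leave 50, comparable to modest regrowth at 1 mm. However, a firm five-second crush across the exposed nerve normally interrupts essentially all of them, so sparing should be an occasional surgical failure. It is also usually recognisable, because spared fibres run straight, often bundled, to the chiasm and beyond, whereas regrowing ones wander, branch and thin out with distance.

Incomplete tracer filling could cause undercounting, but the timing is generous. Cholera toxin B travels by fast axonal transport, at roughly tens of millimetres a day or more, and has two days to cover only a few millimetres. Even tenfold slower transport in injured axons should suffice.

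Your count should therefore be a good measure of the axons that regenerated 1 mm, with perhaps a slight shortfall from faint fibres. If you count sampled sections, scale for section thickness and nerve width to estimate the total. Inspect the distal nerve and chiasm while still blinded, and exclude nerves showing straight, continuous spared bundles under a rule set beforehand.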